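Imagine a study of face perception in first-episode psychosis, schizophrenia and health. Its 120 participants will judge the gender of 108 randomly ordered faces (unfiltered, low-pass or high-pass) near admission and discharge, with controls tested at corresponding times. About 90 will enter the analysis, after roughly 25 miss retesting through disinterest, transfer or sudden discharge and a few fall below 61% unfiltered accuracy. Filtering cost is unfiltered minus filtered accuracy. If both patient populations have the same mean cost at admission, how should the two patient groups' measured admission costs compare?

The two patient groups should show about the same mean filtering cost at admission, differing by ordinary sampling error.

Losing a quarter of the participants raises the question of whether those analysed still represent their populations. To create a group difference, however, exclusion would have to be related to filtering cost and shift one patient group's mean more than the other's. Transfer, sudden discharge and disinterest may go with illness severity or motivation, but they have no obvious strong link to how much a person depends on particular spatial frequencies. Cost is also a difference within each person, measured on randomly intermixed trials, so general effects of attention and fatigue are largely shared by the two scores.

The likely size of any bias is small. If a quarter of one group left and their mean cost differed from that of the completers by two percentage points, the measured mean would move by only half a point. Similar losses in the other group would cancel some or all of that. By comparison, about 36 faces per condition and roughly 30 people per group give a standard error for the group difference of roughly two points from trial noise alone.

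The accuracy cutoff does act on one component of the cost. People near chance on unfiltered faces have little accuracy left to lose, so excluding them may raise the mean cost slightly. Only a few are removed, though, and the same rule applies to both groups, leaving little scope for a gap between them.

With equal population means, the first-episode and schizophrenia groups should therefore have similar measured admission costs, typically within a few percentage points, with neither expected to be higher.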